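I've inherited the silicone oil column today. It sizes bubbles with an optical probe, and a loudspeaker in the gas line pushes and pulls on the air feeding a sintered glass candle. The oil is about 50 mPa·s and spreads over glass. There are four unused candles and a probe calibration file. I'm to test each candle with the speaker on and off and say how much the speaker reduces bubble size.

Most people would reach for a crossover, with two candles starting on and two starting off. But what would "off" mean for a candle that has already been pulsed? Each backward stroke probably sucks oil into its pores and narrows them. I should allow for its steady bubbles being some 25–45% smaller, which would make the speaker look weaker than it is. A coffee break won't cure that, since recovery takes around thirty minutes and may require drying.

So all four get the same order. I'll tune the speaker with the column valved off, mount a dry candle, let the size settle and collect every off reading. Those should span as long as the on readings will, so I can see drift. Only then do I connect the speaker, match the mean outlet flow and record once settled. For each candle I'll calculate 1 − on/off from mean diameters and check that the gap clearly beats drift.

Support for this memory comes from a different rig, so I'll finish with an hour of off readings, filed separately, to see whether mine has it.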